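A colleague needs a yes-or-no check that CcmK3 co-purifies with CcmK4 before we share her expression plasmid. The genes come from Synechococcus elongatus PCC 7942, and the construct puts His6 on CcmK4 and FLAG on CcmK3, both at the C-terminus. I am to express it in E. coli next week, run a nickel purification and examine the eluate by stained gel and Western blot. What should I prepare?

Same-end tags weaken the signal for CcmK3 and CcmK4 from Synechocystis, where I would use N-terminal His on CcmK4 and C-terminal FLAG on CcmK3. These genes are from S. elongatus, however, whose CcmK3 co-purifies with His6-tagged CcmK4 regardless of tag position. Its band is comparatively faint, which is enough for a yes-or-no answer, so I have no reason to reclone. I will run her plasmid unchanged beside the usual CcmK4/CcmK4 and mixed-cell controls, confirm bait recovery, and count even a modest band specific to co-expression as a yes.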